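Pupil recording is meant to reveal whether people respond differently to equally bright images. I've been reading that motion illusions can cause a brief constriction, which starts to recover after about a second. Anyone who discards the opening second or two as a light reflex loses the dip, and may report simple dilation.

Tissue assays can mislead similarly after a local lesion of serotonin fibres in rat orbitofrontal cortex. Serotonin plunges but can be normal three months later, probably because axons regrow, so a successful lesion looks like a failure. The mechanisms are unrelated, but in both cases the observer arrives after the difference has gone.

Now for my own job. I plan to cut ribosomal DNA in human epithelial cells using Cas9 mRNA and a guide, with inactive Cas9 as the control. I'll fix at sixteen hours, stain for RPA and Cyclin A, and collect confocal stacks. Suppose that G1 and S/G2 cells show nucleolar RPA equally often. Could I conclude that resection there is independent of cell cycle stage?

I too would be skipping the opening of a response, leaving time for groups to converge. My sixteen hours correspond to the discarded seconds or the months after surgery, and equal RPA to the normal serotonin. I could miss a strong S/G2 lead. All I could claim is that both groups accumulate RPA by then. And whereas a pupil trace can be rescored, my coverslip holds no earlier record, so I need extra samples.

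With another nuclease, I-PpoI, ribosomal DNA resection is mostly limited to S/G2 for two hours after mRNA delivery, and emerges in G1 from about four, possibly because repaired sites keep being cut. I suspect something similar with Cas9, but can't borrow the clock. I'll add fixations at 0, 1, 2, 4 and 6 hours, then compare stages at the first time when both have clear γH2AX and S/G2 RPA exceeds the inactive control. Later G1 signal will be a separate finding.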